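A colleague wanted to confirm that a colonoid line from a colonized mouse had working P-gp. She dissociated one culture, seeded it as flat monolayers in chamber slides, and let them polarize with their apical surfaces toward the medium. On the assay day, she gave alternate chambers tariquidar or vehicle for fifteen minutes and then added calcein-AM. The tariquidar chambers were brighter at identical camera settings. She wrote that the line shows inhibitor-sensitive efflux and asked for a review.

Calcein accumulates when esterases cleave its precursor before P-gp can expel it. That competition can mislead when colonized and germ-free cultures are compared, because colonization may raise both enzyme and pump, or when organoids export into a sealed lumen. Her chambers, however, share one starting culture, differ only by fifteen minutes of inhibitor, and pump into the medium. Hydrolysis should be comparable, so her conclusion stands. She should subtract background, report the tariquidar-to-vehicle intensity ratio with its spread, and carry on using the assay.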